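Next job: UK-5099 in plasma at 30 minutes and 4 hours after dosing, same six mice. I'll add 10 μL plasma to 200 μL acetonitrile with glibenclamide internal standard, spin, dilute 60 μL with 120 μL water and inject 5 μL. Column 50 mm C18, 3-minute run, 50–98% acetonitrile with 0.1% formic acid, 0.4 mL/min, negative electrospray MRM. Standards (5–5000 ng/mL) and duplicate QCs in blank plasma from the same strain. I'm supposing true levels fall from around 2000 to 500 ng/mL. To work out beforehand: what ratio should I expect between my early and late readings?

The true ratio is 2000 divided by 500, or 4. Any constant fractional loss cancels from that ratio, so a distortion requires a step that treats early and late samples differently.

The drug starts largely bound to plasma protein. Twenty volumes of acetonitrile denature that protein and release the drug into the supernatant. A little may remain in the pellet, but the plasma standards lose the same fraction. Adding water brings the total dilution to 63-fold, giving about 32 and 8 ng/mL in roughly one-third acetonitrile. Precipitation and substantial adsorption are unlikely in that mixture. The injections deliver about 160 and 40 pg, and both samples lie well within the calibration range.

Salts and phospholipids also survive extraction, and on a short gradient they could coelute with UK-5099 or glibenclamide and alter ionisation. Glibenclamide is structurally unrelated, so it cannot be assumed to correct for this exactly. However, each injection contains the equivalent of only about 0.08 μL of plasma, which is a light load. The standards share the same matrix, and both time points come from the same mice. Moving the ratio from 4 to 3 would require the early drug-to-internal-standard response to be 25% lower, per unit concentration, than the late response. Circulating dosing vehicle could produce a time-dependent effect that blank-plasma QCs would miss, but it would need to coelute and remain strongly suppressive after this dilution, which is unlikely. Diluting an early sample in blank plasma would check this if the internal standard areas looked different between times.

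The expected early-to-late ratio is therefore about 4 to 1, with readings near 2000 and 500 ng/mL. As a rough estimate, ordinary analytical scatter might put individual pairs between 3.4 and 4.7, with real differences between mice adding to that spread. The method is suitable as planned.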